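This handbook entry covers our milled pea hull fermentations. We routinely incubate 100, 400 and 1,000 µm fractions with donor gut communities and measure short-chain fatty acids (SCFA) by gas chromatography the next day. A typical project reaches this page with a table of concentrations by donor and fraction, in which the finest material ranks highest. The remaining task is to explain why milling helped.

1. Run inert beads in medium that contains fermentable carbon before you credit nutrient access. Particles can modestly raise SCFA without feeding anything, and finer ones raise it more, so hull fractions alone confound food with physical effects. Use 5% glucose, where the effect can survive 24 hours, and also a concentration matching the hulls' SCFA yield. Give particle-free controls the same sugar. Unfed cultures would mask the effect.

2. Match bead diameters to all three fractions, and weigh out 0, 25, 50, 200 and 500 mg per 2 mL tube. A convincing effect should strengthen with mass and weaken with diameter.

3. Wash the beads, include a second material, and measure pH in sterile and inoculated tubes. Alkali from glass could mimic the same trend.

4. In parallel, put 20 mg of each hull fraction in 2 mL of minimal medium with 0.05% glucose, and include a tube without hulls. The trace sugar sustains a broader community without overwhelming the substrate.

5. Inoculate at 1% from overnight cultures of at least five donors, and incubate anaerobically for 24 hours at 37°C. Use every donor in every condition so that comparisons are paired.

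6. Fit SCFA ~ bead size + bead mass + (1 | donor) for each sugar level. Donor variation could otherwise bury a small increase.

7. Compare fine-minus-coarse differences for beads and hulls at similar surface area. For spheres, area = 6 × mass / (density × diameter). Never subtract a 500 mg bead effect directly from a 20 mg hull effect. Even matched subtraction is approximate, because shape, surface chemistry and carbon supply differ.

8. Report the bead effect you actually measure. The evidence is limited and differs among labs, the mechanism is unknown, and the matching and leaching precautions are unvalidated.

9. Restrict conclusions to batch cultures. In stool, smaller particles accompany lower SCFA, probably because slow transit increases both breakdown and absorption.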